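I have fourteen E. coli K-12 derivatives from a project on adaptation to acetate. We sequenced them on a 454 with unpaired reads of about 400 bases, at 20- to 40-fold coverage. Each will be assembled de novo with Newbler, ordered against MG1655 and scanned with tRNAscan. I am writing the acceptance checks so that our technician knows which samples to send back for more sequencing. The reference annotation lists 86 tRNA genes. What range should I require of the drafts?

Centre the check on about 46 tRNA genes, with a provisional window of 39–53. A good draft of this kind recovers only about half of the reference's 86.

Repeats longer than a read break contigs, and many tRNA genes sit in such repeats. A tandem array that breaks a contig tends to vanish whole, so subtracting only the duplicate copies still sets the target too high. Most tRNAs in rRNA operons vanish too, and ordering can discard the short contigs that carry any remnants. The cells almost certainly still have these genes.

The window is not a validated threshold and applies to one strain background and pipeline, so check it on your own data.

1. Run your tRNAscan version and settings on MG1655 to separate annotation differences from assembly losses.
2. List the reference tRNAs in rRNA operons and in repetitive tandem arrays about a read long or longer. Subtract all of them from the total, keeping no representative copies. The estimate is approximate because a few survive.
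3. Refine that list by seeing which loci coincide with your contig breaks.
4. Process several trusted assemblies identically and recentre the window on their median. State whether you scan all contigs or only the ordered sequence.
5. Align any outlier to MG1655 before resequencing it. Losses at shared repeat breaks are expected, whereas a missing isolated tRNA in unique sequence deserves investigation.

Tell your technician not to order extra coverage because of the tRNA count, since more of the same reads cannot span the repeats. Contig number is a better guide to depth, so look for samples far more fragmented than the rest. Nearly full assembly length and a normal coding gene count do not imply complete tRNA recovery.

Recalibrate if you change assembler or move to paired reads.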